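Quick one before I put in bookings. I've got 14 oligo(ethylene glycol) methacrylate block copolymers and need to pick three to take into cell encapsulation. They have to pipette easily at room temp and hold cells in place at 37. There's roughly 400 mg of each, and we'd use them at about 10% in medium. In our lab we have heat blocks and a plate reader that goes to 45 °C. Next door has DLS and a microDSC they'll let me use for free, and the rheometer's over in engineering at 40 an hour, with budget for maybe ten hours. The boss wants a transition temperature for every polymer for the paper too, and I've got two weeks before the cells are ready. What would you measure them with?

I'd screen all 14 by tube inversion in your heat blocks, then take the best five or so to the rheometer. Inversion tests gelation directly, whereas cloud point, DLS and microDSC can all show a transition in a polymer that never gels.

1. On days 1 and 2, make 100 mg of each up to 1 mL in your actual medium, since salts shift the transition, and dissolve overnight in the fridge. Book two four-hour rheometer sessions for early in week two.
2. On days 3 and 4, try pipetting each at room temperature. Heat 0.5 mL in identical capped vials from 20 to 45 °C in 1 °C steps, waiting five minutes and inverting for 30 seconds. Read the temperature in a dummy vial, then cool and repeat. Favour those gelling at about 28 to 33 °C that don't shrink or expel liquid at 37 °C.
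3. On day 5, measure cloud points for the paper at 1% in PBS, using triplicate 100 µL wells at 600 nm in 1 °C steps. Check the real well temperature. Use DLS for any that stay clear to 45 °C. If many do, run the whole set on the microDSC for one comparable number, and label it separately from gel temperature.
4. In week two, allow about 90 minutes per finalist, using a 20 to 25 mm plate, 0.5 mm gap and solvent trap, which needs about 0.3 mL. Measure viscosity at 22 °C, ramp to 45 °C at 1 °C/min, 1 Hz and 1% strain, then cool and time a jump to 37 °C. Pick three that set within a couple of minutes with G′ well above G″. That leaves two hours for repeats.

Before committing, leave each finalist under warm medium overnight, because these physical gels can pass inversion and still dissolve when fed. Mixing in cell-sized beads will reveal settling too. You should have over 250 mg of each left for the cells.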